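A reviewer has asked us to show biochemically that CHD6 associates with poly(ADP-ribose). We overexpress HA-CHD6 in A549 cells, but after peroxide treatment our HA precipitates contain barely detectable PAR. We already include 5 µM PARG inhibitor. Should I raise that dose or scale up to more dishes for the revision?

Neither is likely to help much. High CHD6 levels keep cells from producing much PAR after peroxide, leaving the inhibitor little to preserve. Spend your next blot on total PAR, comparing HA-CHD6 with tag-only cells, both with and without peroxide and all with inhibitor.

If induction has collapsed, reverse the capture. Use streptavidin beads bearing biotin-PAR to retrieve CHD6 from untreated cell extracts, then wash and probe for HA. Show the reviewer inputs, biotin-only beads, a tag-only control and a known binder such as CHD4. Specific capture supports association without proving direct contact.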